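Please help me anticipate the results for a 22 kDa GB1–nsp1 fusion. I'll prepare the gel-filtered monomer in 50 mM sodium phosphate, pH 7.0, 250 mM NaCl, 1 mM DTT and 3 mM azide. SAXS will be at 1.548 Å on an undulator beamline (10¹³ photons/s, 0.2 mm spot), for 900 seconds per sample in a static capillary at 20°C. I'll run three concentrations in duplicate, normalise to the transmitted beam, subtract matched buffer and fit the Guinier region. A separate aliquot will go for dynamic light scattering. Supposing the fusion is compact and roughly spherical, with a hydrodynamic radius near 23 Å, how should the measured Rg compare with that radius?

Let's start with the molecule as it leaves the column. For a uniform sphere, Rg is 0.775 times the radius, so a hydrodynamic radius of 23 Å implies about 18 Å. The light-scattering aliquot stays in that state, but we need to follow the one that enters the beam.

Each photon carries 8 keV, so we deliver about 13 mW into roughly 0.0004 cm². With water absorbing at about 10 cm²/g, that is roughly 300 kGy per second, or a nominal few hundred MGy over 900 seconds. Proteins in solution commonly begin aggregating at around one to ten kGy. Our molecule reaches that dose within tens of milliseconds, as radicals from water oxidise it and cross-link it to its neighbours. It then spends nearly the whole exposure damaged, and aggregates may deposit on the capillary wall.

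Could the buffer or diffusion save it? DTT and azide scavenge some radicals, but at millimolar levels they cannot close a gap of four or more orders of magnitude. Diffusion out of the spot takes tens of seconds or longer, which is far too slow. Transmission normalisation and buffer subtraction do not remove aggregate scattering, and duplicates and other concentrations will be damaged too. Because larger species dominate at low angles, even modest aggregation inflates the Guinier slope.

We should therefore expect an apparent Rg well above 18 Å, quite possibly above 23 Å, with a low-angle upturn and perhaps no valid Guinier region. That would reflect beam damage, although it could be mistaken for an elongated fusion. To recover the true ratio near 0.78, we should flow the sample and attenuate the beam to keep the dose around a kGy or less, collect short frames, and average only those with stable Rg and forward intensity. Adding a few percent glycerol to both sample and buffer would also help.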